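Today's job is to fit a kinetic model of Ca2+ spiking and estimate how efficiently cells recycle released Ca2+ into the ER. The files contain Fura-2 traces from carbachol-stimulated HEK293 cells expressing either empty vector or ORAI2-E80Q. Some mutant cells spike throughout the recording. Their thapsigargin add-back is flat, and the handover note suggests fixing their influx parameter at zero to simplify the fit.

Before fixing that parameter, I need carbachol recordings with entry truly blocked. I will request mutant cells with and without 5 µM Gd3+, alongside ORAI triple knockouts, all in 2 mM Ca2+. A flat add-back only sets an upper bound on influx, and an undetectable amount can apparently keep stores supplied. Forcing it to zero would credit that supply to recycling and inflate my estimate. If Gd3+ reduces mutant spiking to the knockout level, I will fit a small influx term, label it as inferred, and reserve zero for the blocked and knockout cells.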